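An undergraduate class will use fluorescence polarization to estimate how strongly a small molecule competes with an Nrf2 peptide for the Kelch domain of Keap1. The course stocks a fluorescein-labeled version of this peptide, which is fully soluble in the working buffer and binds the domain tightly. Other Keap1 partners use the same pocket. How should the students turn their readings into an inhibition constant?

Bound tracer tumbles slowly, so polarization tracks its bound fraction, f = P/(Kd + P), where P is free protein. An inhibitor at free concentration I changes this to f = P/[Kd(1 + I/Ki) + P].

Labeling a competing partner becomes worthwhile when the peptide of interest binds weakly or, as practice shows can happen, turns insoluble with a dye. This conjugate dissolves and binds tightly, so substitution would only add assumptions. Keep the Nrf2 tracer, measure Kd, titrate the compound at half-maximal binding, and fit Ki, allowing for depletion of the free concentrations.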